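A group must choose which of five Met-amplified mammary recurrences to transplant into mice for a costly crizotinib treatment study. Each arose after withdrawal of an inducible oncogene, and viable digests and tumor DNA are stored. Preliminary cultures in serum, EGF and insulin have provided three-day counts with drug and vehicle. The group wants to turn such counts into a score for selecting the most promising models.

The usual score is the treated count divided by the vehicle count, but this confounds drug response with how fast the control grows.

Suppose N cells undergo d doublings in vehicle, ending at N × 2^d. If the drug prevents a fraction f of those doublings, treated wells end at N × 2^(d(1 − f)). Dividing gives:

treated/vehicle = 2^(−fd).

As d approaches zero, the ratio approaches one, even for a drug that blocks division completely.

Now consider what sets d. Amplification supplies more Met receptors, but they may still need hepatocyte growth factor (HGF). Stroma can provide it in a mouse, while serum, EGF and insulin may fail to replace it in a dish. The group could thus discard a responsive model merely because its culture lacked ligand. The procedure must first restore growth and then measure it.

1. Plate each digest in the existing medium, without inducer, adding 250 ng/mL HGF at once. Carry a smaller culture without HGF.
2. Compare early-passage and tumor Met copy number by qPCR, normalized to a reference gene and normal tissue, to ensure that amplification remains.
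3. Bank cells, then reduce HGF to the lowest level that sustains growth and amplification.
4. Take starting counts. Give every line, plus a non-amplified control, three days in vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib.
5. Calculate d = log2(final count/starting count) for each condition. At each HGF level, f = 1 − d(drug)/d(vehicle). Leave f unscored when controls barely grow.
6. Favor models with growing controls and a large f, after confirming that phospho-Met increases with HGF and decreases with drug.

How often amplified cells need HGF is unknown, results across labs are mixed, and derivation in HGF may itself favor dependence. Check both media for every model. Score ligand-independent lines without the supplement, which could weaken their response.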